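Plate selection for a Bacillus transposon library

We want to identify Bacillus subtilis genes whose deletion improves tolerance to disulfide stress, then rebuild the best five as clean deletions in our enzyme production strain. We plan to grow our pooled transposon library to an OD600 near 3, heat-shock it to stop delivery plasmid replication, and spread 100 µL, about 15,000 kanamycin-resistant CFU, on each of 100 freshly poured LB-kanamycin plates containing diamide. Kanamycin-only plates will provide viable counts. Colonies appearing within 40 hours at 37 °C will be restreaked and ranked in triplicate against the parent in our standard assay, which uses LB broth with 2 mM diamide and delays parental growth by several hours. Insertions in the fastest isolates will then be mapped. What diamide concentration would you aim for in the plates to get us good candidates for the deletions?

Your 2 mM figure comes from broth, where a delay followed by growth probably means that the cells are using up the diamide. It is consumed as it oxidises thiols, and a large population that keeps regenerating those thiols can lower the concentration until growth resumes. Recovery therefore doesn't show that a cell can divide in 2 mM diamide. On agar, each founder is largely on its own, and diffusion replaces whatever it removes. The same dose could prevent colony formation even by the modestly improved mutants you want.

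Your plates won't be quite as sparse as the CFU count suggests. If you spread 100 µL undiluted at an OD600 of 3, you will deposit tens of millions of cells, mostly not recovered on kanamycin. Could they clear the diamide? I doubt it. A 25 mL plate at 2 mM holds 50 µmol, while their thiol pools amount to nanomoles at most, and cells unable to grow are unlikely to sustain enough recycling to close that gap. Freshly poured plates also leave little time for the diamide to decay.

Heat shock and kanamycin may lower tolerance further, and your kanamycin-only counts won't reveal that interaction. The risk is a hundred blank plates, or a few survivors with spontaneous resistance mutations unrelated to their insertions. Going too low would give you excess background, but your broth ranking can cope with some of that. Library sampling is less of a concern, since 1.5 million CFU is ample for about 4,000 genes if the pool is diverse.

I'd aim for about 0.4 mM. I'm fairly confident that the useful dose is well below 2 mM, but the exact number is a guess, so first plate the actual heat-shocked library at 0.1, 0.2, 0.4, 0.8 and 2 mM with your intended inoculum and plate age. Take the lowest dose that suppresses the bulk of the library while leaving a handful of distinct colonies at 40 hours, using an intermediate dose if the cutoff is sharp. After ranking, backcross the best insertions into the clean parent and check that tolerance follows them before you build the five deletions.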